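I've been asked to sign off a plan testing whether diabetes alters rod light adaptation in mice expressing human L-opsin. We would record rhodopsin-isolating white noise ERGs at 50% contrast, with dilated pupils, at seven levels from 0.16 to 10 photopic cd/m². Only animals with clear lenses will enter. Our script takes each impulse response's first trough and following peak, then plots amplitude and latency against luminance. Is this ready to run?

Cataract is the obvious worry in diabetic animals, but the lens screen covers that. I'm less easy about using one labelling rule over a sixtyfold range of light. Such a rule assumes that a signal keeps its shape, and if another waveform takes over, it will still find a trough and give it the old name.

In dim light, our trough should be the rod N1, near 32 ms. But at about 2.5 to 10 cd/m², these mice can give what resembles an upside-down cone response, positive near 15 ms, negative near 40 ms and nearly as large as the directly driven one. The script would call that a strong, late N1, and I might blame a group difference in it on rod adaptation. The cause is unproven and other labs' results are mixed, so I need to look for it in both our groups.

I'll amend the plan so that we classify polarity before picking peaks. At each level we'll record rhodopsin-isolating and L-opsin-isolating responses twice, plus a steady background for noise. I'll compare each rhodopsin trace with the noise, the dimmest rod trace and the negated L-opsin trace, using signed correlation because r² hides inversion. Only levels with the normal rod shape will enter the amplitude and latency curves. Inverted traces will get their own panel, neither flipped nor entered as zeros.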